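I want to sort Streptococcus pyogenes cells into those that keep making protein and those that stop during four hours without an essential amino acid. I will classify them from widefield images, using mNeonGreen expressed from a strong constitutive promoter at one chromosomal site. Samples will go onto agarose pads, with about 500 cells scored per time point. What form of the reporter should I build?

**Best answer:** You intend to read dimness as inactivity, which requires both that old signal goes away and that active cells are plainly bright. These demands conflict, because removal operates in the active cells too. Make it too aggressive and both classes sink into the background.

Untagged mNeonGreen lingers, so stopped cells would pass as active. The familiar cure, an ssrA tag ending in ASV, gives the opposite error in this species: single-copy cells are almost invisible by widefield, and you would overcount the stopped ones. Why the penalty is so severe is unknown.

Build mNeonGreen with the full S. pyogenes ssrA tag, ending in LDD. Despite its reputation for stability, this version drops by about half within three hours of a translation block while remaining visible. Check fed cells against a promoterless strain first. Because decay may differ during starvation, treat half of the starved culture with 100 µg/mL spectinomycin, if the strain is susceptible. Attribute bright cells to continuing synthesis only if they exceed the distribution in that blocked sample.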